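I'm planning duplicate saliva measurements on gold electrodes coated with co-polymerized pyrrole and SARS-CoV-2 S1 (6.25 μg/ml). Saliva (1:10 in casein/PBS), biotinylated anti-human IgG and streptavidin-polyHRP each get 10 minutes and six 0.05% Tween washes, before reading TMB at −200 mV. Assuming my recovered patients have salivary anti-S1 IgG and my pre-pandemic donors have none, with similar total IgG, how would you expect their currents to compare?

What catches my eye is polypyrrole paired with polyHRP. The polymer can adsorb protein, and polyHRP amplifies whatever IgG stays behind, so could sticky saliva pass for anti-S1 binding? To create a false difference, patient saliva would have to leave substantially more nonspecific material on the electrode than donor saliva does. The most relevant material is IgG, since that's what your secondary detects, and your groups have similar totals. Both also get the same tenfold dilution in casein, short incubations and six Tween washes per step. I'd expect sticking to add a modest background to both groups, with little reason for it to favor patients or swamp specific binding.

So your recovered patients should give larger currents. Their anti-S1 IgG will recruit more HRP, which oxidizes more TMB, and that product is reduced at the electrode at −200 mV. With the usual sign convention, their readings will be more negative, while the pre-pandemic donors sit near background. Patients will vary with antibody level, and the weakest may approach the donor range.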